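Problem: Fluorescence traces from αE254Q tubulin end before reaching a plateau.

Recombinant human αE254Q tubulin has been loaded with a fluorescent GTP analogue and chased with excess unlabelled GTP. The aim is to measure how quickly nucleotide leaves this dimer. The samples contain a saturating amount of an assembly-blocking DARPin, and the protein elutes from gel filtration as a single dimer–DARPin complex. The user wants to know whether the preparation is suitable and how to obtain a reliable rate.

Pure αE254Q causes trouble when it is polymerized to represent the microtubule GTP cap. It then grows and nucleates too quickly, curves and probably understates lattice expansion, apparently because a small perturbation is repeated across many neighbours. That application calls for about 20% Q with 80% αE254N, tuned to wild-type growth.

Here the DARPin keeps the dimers apart, so there is no lattice to amplify anything. Keep the pure preparation and treat this as an ordinary incomplete decay.

1. Extend the recording to at least five half-lives so that the baseline is well defined.
2. Record a sample without the chase to assess bleaching and drift, and reduce the illumination if needed.
3. Double the unlabelled GTP and confirm that the rate stays the same, which shows that rebinding is negligible.
4. Fit F(t) = F∞ + A·exp(−kt), inspect the residuals and repeat with independent samples at the same temperature.

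Report k as the dissociation rate constant of the analogue from DARPin-bound αE254Q tubulin.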